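A fly physiologist would naturally assume that more weeks of cold and short days mean deeper ovarian dormancy. Yet yolk, scarce in young females after about three weeks, returns without any warming, probably because the arrest weakens.

Zebrafish larvae kept in the kinase inhibitor flavopiridol can likewise regain phosphorylation of the kinase's target, although the drug is replaced daily. Feedback that makes more kinase may be responsible. In both animals, the treatment lasts longer than its effect.

**Exercise**

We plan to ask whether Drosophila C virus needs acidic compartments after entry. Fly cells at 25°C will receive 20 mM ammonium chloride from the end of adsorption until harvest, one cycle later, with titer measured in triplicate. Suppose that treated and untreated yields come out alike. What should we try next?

**Solution**

Late events here meet a treatment that is already hours old, and responses often wane under constant pressure. The drug corresponds to the cold or the flavopiridol, and final titer to the late look at yolk or phosphorylation. We could therefore discard a real requirement.

For one mammalian picornavirus, ammonium chloride present throughout leaves yield normal, while the same dose first added during exponential growth cuts it sharply, for reasons still unsettled. That is only a suspicion for the fly virus, but normal yield cannot show that acidification is dispensable.

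The animal examples call for more sampling times, whereas we also need more starting times. Measure a single-cycle growth curve. Start 20 mM drug in separate cultures after adsorption, before the rise, midway, at its end and on the plateau. Match medium changes in controls, harvest together, and compare titer and RNA.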